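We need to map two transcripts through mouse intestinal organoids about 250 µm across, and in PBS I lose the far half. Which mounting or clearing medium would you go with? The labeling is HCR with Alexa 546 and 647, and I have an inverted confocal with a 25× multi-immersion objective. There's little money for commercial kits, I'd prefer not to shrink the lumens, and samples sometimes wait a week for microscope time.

I'd use homemade iohexol (Histodenz or Nycodenz) at a refractive index near 1.46. It should clear 250 µm, draws less water from lumens than concentrated sugars, and suits both dyes. Dissolve 4 g in 3 mL of 2× SSC with 0.02% azide, enough for dozens of mounts. The salt keeps the HCR polymers paired.

- Remove Matrigel before fixation, since it adds haze and depth.
- After HCR, postfix for 20 minutes in 4% PFA and wash.
- Step through 25%, 50% and 75% medium for 30 minutes each, then full strength overnight. Organoids float, so exchange under a dissecting scope.
- Mount on a #1.5 coverslip with a 0.3 mm spacer, and seal against evaporation.
- Use glycerol immersion, adjust the collar on a deep plane, and check that your working distance covers the spacer.

Keep them dark at 4 °C, where a week should be fine. On the first batch, measure a few lumens before and after clearing, and recheck signal on day seven.

If lumens still buckle, try OptiPrep with a tenth volume of 20× SSC, which is gentler but clears less. Buffered fructose-glycerol is cheaper, though viscous and more likely to shrink them. Avoid urea media, which can strip HCR signal, and solvent clearing, which shrinks tissue.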